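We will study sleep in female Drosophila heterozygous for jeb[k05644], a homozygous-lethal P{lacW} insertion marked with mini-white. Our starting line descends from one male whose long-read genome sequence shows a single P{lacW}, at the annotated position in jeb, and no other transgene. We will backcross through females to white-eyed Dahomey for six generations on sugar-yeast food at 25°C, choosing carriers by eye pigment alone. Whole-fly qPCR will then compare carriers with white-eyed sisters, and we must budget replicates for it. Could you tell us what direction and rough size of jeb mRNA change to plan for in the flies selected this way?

Your selection works only if eye pigment keeps tracking the jeb insertion. Females recombine, but mini-white sits inside the element, so crossing over cannot realistically separate marker from insertion. A second marked element could have taken over the selection, but your founder's sequence excludes that. P{lacW} also makes no transposase of its own, and nothing you describe points to a source. Your pigmented flies should therefore be true heterozygotes.

Gene dosage then sets the scale. The intact copy supplies half the normal message, so complete silencing of the other gives a 50% fall without compensation. Insertions often leave some transcription, and an allele retaining 40% of its output would give a 30% fall overall. Homozygous lethality suggests substantial loss of function, although it does not establish an RNA null, particularly in adults. Feedback or stable transcripts from the disrupted copy could shrink the measured difference, but you have no particular reason to expect an increase.

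Six backcrosses leave about 2% of the unlinked original genome, shared on average between sisters. A stretch around jeb will persist in carriers, but its regulatory variants would probably have less effect than the insertion itself. Using whole flies does not dilute the fold change either, because every cell expressing jeb carries the same genotype. Tissues that do not express it just raise the Ct in both groups.

For your budget, a 30% reduction is about half a PCR cycle, and a 50% reduction is one cycle. Assuming a standard deviation of 0.3 cycles between normalized biological samples, eight samples per genotype give you nearly 90% power for the smaller change.

Plan for jeb mRNA to be about 30–50% lower in carriers than in their white-eyed sisters, and budget eight independent pools of flies per genotype, which covers the 30% end. Selecting by eye pigment alone is sound here. I am confident you will retain the insertion, fairly confident of the direction, and less sure of the exact size.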